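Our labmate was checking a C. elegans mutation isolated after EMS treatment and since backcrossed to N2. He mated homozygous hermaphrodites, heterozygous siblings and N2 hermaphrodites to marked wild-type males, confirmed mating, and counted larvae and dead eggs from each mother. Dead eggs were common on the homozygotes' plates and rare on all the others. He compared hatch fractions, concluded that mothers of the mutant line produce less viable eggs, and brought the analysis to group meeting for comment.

His analysis is appropriate. The concern with mutants from an inbred strain is that the parent may lose many embryos through a defect of its own. Parent and heterozygotes then give conflicting baselines, and similar death rates can conceal different failures. Resolving that requires staging timed embryos and repeating the comparison after removing the background's arrest class from every genotype.

On his plates, however, dead eggs were rare for both N2 and heterozygous mothers. Either baseline gives essentially the same answer, and there is no background arrest class to remove.

He should go ahead and calculate larvae divided by larvae plus dead eggs for each mother, treat mothers as replicates, and report the difference from each control with its confidence interval. Wild-type fathers give cross progeny a working copy of the gene, and heterozygous embryos survive well when their mothers are heterozygous, so the maternal reading is reasonable. A second allele or a rescue would be the usual next step, because backcrossing can leave closely linked mutations in place.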